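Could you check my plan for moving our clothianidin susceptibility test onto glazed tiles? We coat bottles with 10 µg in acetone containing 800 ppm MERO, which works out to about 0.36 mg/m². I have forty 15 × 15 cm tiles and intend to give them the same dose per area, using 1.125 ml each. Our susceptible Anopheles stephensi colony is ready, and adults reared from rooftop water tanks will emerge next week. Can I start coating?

Recalibrate first, because that recipe will probably leave even susceptible mosquitoes alive. Insecticides needing MERO can be roughly 10–200 times weaker on tiles. Matching by area works only for those applied in plain acetone.

Settle MERO first, since it affects clothianidin far more on tiles than in bottles. Start at 2000 ppm, checking tolerance on MERO-only tiles. Then expose your colony to fivefold dilutions from 500 to about 0.006 mg/m². Provisionally use twice the dose killing 99.9%. The supporting evidence is limited, so run colony controls and standard bottles beside your field samples.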